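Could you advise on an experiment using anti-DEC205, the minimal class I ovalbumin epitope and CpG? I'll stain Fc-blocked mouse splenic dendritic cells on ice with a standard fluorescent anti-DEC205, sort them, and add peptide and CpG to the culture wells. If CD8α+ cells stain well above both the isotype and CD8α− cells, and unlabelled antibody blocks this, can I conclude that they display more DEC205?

Those ingredients bring to mind reagents in which an attached piece adds binding that is mistaken for the carrier's. When chemically coupled to an antibody, this epitope can hold it on receptor-negative dendritic cells, even on ice and despite blockade. Coupled CpG provides another foothold. Such conjugates call for cargo competition, and perhaps a longer peptide or antigen fusion.

However, cargo can only drag an antibody onto a cell if the two are joined. Yours are separate, and the fluorescence will be recorded before either peptide or CpG arrives. So yes, that result would show more surface DEC205 on CD8α+ cells. Compare median fluorescence using your existing controls, and sort as planned.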